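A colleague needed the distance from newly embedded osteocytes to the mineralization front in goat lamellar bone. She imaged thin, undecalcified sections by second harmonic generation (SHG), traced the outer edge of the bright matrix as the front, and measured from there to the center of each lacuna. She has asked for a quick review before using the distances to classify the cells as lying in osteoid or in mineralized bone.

SHG images arise from ordered collagen, whether or not it has mineralized. In thin undecalcified sections, fibril-poor deep osteoid is expected to be brighter than mature bone, perhaps because mineral attenuates the light. Her trace therefore probably lies several micrometers too far out, assigning some osteoid cells to bone.

She should acquire backscattered electron images of the same sections, align them to the SHG by their lacunae, and redraw the front where mineral begins before remeasuring. This also tests the brightness ordering, which rests on little evidence, in her own goats.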